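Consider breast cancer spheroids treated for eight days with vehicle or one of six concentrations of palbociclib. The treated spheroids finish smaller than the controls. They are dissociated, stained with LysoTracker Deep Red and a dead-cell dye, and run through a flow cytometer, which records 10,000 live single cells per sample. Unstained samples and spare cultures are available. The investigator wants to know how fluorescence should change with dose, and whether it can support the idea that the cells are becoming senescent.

The interpretation depends on what the signal is summed over. When Deep Red is totaled across an intact spheroid after a few days of treatment, it mainly reports the amount of living tissue. It then falls with dose alongside ATP, even under a drug capable of inducing senescence, because reduced size outweighs any slight brightening.

Here, fluorescence is recorded one live cell at a time. The amount of tissue in the original spheroid does not enter the measurement, so the conventional reading applies. A brighter cell has accumulated more dye in its acidic compartments. Senescent cells commonly enlarge these compartments, and it is reasonable to predict a rise across the doses that induce senescence.

The analysis proceeds in the standard way.

1. Confirm that dissociation, cell density during staining, dye concentration, staining time, and detector settings were the same for all samples, since each can shift intensity.
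2. Exclude debris, doublets, and dead cells. Keep the scatter gates wide enough to retain enlarged cells.
3. Take the median fluorescence of each sample and subtract the median of unstained cells given the same treatment. Senescent cells can be more autofluorescent than controls.
4. Divide each corrected median by the corrected vehicle median, and plot this ratio against log dose for independent replicates.
5. Inspect the histograms for a bright subpopulation that a median could conceal. If the response rises to a plateau, fit an ascending sigmoid and report the dose halfway between baseline and plateau.
6. Test the spare cultures for senescence-associated β-galactosidase, reduced EdU incorporation, and failure to resume division after washout.

A dose-dependent increase can be reported as evidence of a larger acidic compartment per cell, with no correction for spheroid size. It supports senescence when the independent markers agree, although lysosomal staining alone cannot establish that state.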